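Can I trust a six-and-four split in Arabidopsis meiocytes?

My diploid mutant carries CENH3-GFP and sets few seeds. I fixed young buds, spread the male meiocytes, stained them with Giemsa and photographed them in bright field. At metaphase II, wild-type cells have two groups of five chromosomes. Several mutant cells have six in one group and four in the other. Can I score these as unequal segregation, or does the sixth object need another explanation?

Yes, score them as unequal segregation, provided the chromosomes are well separated.

A false extra object is a concern when you count green fluorescent centromere dots in live meiocytes, tetrads or young microspores. Those cells typically contain an autofluorescent dot, so live counts are made in late uninucleate spores. You are viewing stained chromosomes in bright field, where green fluorescence contributes nothing to the count. The transgene does not change that, and young buds are the right material for spreads.

Go ahead in the ordinary way. Code the slides, choose intact metaphase II cells, and reject any with overlapping chromosomes or material from a neighboring cell. Record both groups and check that they total ten. Then compare the fraction of unequal cells across several mutant and wild-type plants. Six plus four is persuasive because the gain on one side matches the loss on the other.

If you later try live GFP counting, be aware that labs have had mixed results, and test it on diploid reporter and nontransgenic plants first.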